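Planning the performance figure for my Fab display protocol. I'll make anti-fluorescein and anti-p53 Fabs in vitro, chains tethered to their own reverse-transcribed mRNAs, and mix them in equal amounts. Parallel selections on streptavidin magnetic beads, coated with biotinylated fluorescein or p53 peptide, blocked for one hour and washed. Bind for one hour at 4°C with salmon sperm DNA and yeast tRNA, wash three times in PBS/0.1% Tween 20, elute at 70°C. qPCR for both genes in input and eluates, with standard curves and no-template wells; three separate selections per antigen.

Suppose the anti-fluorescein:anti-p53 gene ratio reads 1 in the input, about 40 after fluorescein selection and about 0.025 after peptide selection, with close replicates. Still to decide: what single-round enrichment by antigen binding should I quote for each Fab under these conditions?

Enrichment is the ratio of target to competitor genes after selection, divided by the same ratio in the input. For anti-fluorescein, that is 40/1 = 40. For anti-p53, the ratio must be inverted, giving (1/0.025)/1 = 40.

Could this reflect one construct sticking to the beads, or amplifying better, instead of binding antigen? Either bias would favour the same gene in both selections. Here the beads, blocking, washes and elution are shared, and changing only the antigen reverses the winner, with a 1,600-fold swing in the ratio. General stickiness cannot produce that. Each Fab serves as the nonbinding control for the other, while the standard curves and input normalisation take care of differences in amplification. The close replicates show that the effect is reproducible.

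As a check on the scale, a 40:1 ratio means that the target rises from 50% of the mixture to about 97.6%. That is only about a doubling of its share, because it started at half, so the change in ratio is the useful measure of selection performance.

I'll plot the three selections per antigen on a log axis, with the geometric mean and spread, and define enrichment in the legend. I will quote about 40-fold enrichment per round by antigen binding for each Fab, relative to the nonbinding Fab, from a 1:1 input under these binding and wash conditions.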